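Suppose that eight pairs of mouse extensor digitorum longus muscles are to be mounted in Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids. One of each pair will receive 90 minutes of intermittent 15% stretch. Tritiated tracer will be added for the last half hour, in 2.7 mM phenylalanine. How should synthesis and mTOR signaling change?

Many would worry about tracer dilution by protein breakdown, but so much phenylalanine swamps that contribution. More important is that demand will rise while the tissue lives on an abbreviated recipe. Ample energy does not guarantee the other requirements of production, and a deficit can masquerade as inability. A Corynebacterium mutant unable to make lactate, for example, struggles in oxygen-limited fermentors despite having glucose. Urea revives it, possibly as a nitrogen or carbon dioxide source.

Here the buffer stands in for the urea-free medium, so the synthesis response should be understated, inviting the conclusion that stretch signals growth without producing any.

Expect, in fact, increased p70S6K phosphorylation and no detectable increase in synthesis, although the limited evidence leaves room for a small one. The blot cannot establish that the bath is adequate. Both measures rise in high-glucose DMEM, probably owing to its richer nutrient content. Use it throughout, at 37 °C under 95% O₂/5% CO₂, renew it every 30 minutes, and confirm increased incorporation in a pilot.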